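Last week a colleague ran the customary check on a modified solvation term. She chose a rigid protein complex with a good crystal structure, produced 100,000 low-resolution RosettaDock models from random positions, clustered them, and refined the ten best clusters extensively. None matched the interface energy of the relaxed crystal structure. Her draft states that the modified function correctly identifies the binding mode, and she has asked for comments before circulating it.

The draft's conclusion should be changed to inconclusive. The crystal structure was placed in its own energy well, but a rival had to arrive within about 3–4 Å interface RMSD of another well for refinement to draw it in. A run this large can still miss wells deeper than the native, so a defective solvation term could produce exactly this result. Working harder on ten clusters cannot exclude them, and neither can comparing halves of the run.

The essential repair comes before refinement. She should generate competitors with low-resolution, rigid-body replica exchange, allowing poses to escape at high temperature and rebind elsewhere. Four independent simulations of five million steps are appropriate, each with three temperatures and swaps attempted every 1,000 steps. After removing the hottest level and interchain scores above +10, she should refine all remaining saved poses and compare their interface energies with 1,000 identical native refinements.

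Any clearly deeper non-native basin fails the function. If the simulations repeatedly bind and unbind, fill the same funnels and leave the native clearly lowest, she can report a provisional pass.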